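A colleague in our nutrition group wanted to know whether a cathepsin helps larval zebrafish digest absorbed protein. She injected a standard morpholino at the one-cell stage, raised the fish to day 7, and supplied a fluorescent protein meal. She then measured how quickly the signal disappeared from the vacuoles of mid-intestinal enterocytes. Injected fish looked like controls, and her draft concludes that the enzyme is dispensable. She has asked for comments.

Repeat the assay with larvae swimming in 20 µM of the same morpholino, beginning on day 6, 24 hours ahead of the meal, and continuing through the measurement. The injected dose had probably faded before testing. The pinocytosis that brings protein into these enterocytes also admits unconjugated oligo, and despite endosomal retention, enough acts to lower expression partly, in this segment only. Include control-oligo siblings, and extend exposure to about 48 hours for a stable enzyme. Support for soaking is still slim, so measure local cathepsin protein. Leftover enzyme could explain another negative result.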